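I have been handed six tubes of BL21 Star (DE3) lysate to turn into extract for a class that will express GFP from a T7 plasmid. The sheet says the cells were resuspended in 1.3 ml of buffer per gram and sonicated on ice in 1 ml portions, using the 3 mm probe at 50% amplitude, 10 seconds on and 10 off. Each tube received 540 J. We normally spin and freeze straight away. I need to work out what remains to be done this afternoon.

My one real decision is whether to include run-off, the warm incubation after clarification. The strain name does not settle that. BL21 Star extract loses activity when sonicated at around twice the optimal energy, about 1,070 J/ml under these conditions. If that had happened, I would give the supernatant an hour at 37°C and another spin to win some yield back.

So I need the dose. The sheet gives 540 J into 1 ml, or 540 J/ml, which is the optimum. That figure depends on the setup, but our probe, amplitude, pulses, volume and cell density are the ones it applies to. These tubes were not over-sonicated, and there is no such loss to repair. At this dose the strain usually does best without the incubation.

I will finish the usual way. I will add DTT to 3 mm, spin at 12,000 × g for 10 minutes at 4°C, and flash-freeze aliquots of the supernatant for the class.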